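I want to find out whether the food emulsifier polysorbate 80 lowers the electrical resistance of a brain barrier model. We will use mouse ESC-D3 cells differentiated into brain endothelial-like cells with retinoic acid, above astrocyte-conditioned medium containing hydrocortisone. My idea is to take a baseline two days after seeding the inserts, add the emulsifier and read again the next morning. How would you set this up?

Resistance in these cultures rises for about a week, from under half its final level on day 3 to roughly 400 Ω·cm² on day 7. A day 2 baseline would therefore mix the emulsifier's effect with a barrier that is still forming.

Coat with 80 µg/mL collagen IV plus 20 µg/mL fibronectin, which gives about double the resistance of laminin-511. Maintain 10 µM retinoic acid and feed daily. Take your baseline around day 7, within days 5–10, and add emulsifier or vehicle once blank-corrected readings are steady at 300 Ω·cm² or above.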